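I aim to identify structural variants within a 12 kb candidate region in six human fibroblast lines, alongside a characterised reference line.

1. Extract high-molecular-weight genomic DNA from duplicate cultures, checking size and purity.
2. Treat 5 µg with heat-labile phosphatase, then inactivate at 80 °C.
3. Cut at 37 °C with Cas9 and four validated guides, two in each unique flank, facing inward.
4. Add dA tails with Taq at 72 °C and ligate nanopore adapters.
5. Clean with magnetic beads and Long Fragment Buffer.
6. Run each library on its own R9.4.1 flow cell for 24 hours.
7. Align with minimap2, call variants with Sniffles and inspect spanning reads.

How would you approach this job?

The first thing to count is target molecules, since nothing here is amplified. Five micrograms of human DNA contains roughly 1.5 million haploid genomes. If only one target copy in ten thousand is cut, adapted and read, we get about 150 reads, or 75 per allele. That is ample for an inherited structural variant, and a whole flow cell running for 24 hours makes tens to hundreds of reads a reasonable expectation.

Could background crowd them out? Our 12 kb is about four millionths of the genome, so most reads will be off target even after dephosphorylation suppresses ligation at existing ends. But a target molecule passes through a pore in roughly thirty seconds, and we have hundreds of pores, so capacity is unlikely to limit us. Cas9 should not run out either, since a typical picomole-scale dose exceeds the target sites roughly a millionfold.

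The order of the steps also works. The phosphatase is inactivated before Cas9 exposes fresh phosphates, and brief heating at 72 to 80 °C in buffer should leave most long DNA double-stranded. Cas9 tends to stay on the end away from its recognition motif, so inward-facing guides favour adapter ligation towards the target. Long Fragment Buffer depletes molecules below roughly 3 kb, comfortably under our expected length.

The remaining concern is losing one allele. Two validated guides per flank protect against a small variant disrupting a cut site. A deletion would have to remove most of the fragment before size selection mattered, and one removing a flank would extend beyond the stated aim of finding variants within the region. Insertions of several kilobases and internal inversions should remain readable from end to end in high-molecular-weight DNA. Inspecting spanning reads and comparing with the reference line should expose most calling artefacts.

I am fairly confident that these risks are small for variants within this region, and I would go ahead as planned.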